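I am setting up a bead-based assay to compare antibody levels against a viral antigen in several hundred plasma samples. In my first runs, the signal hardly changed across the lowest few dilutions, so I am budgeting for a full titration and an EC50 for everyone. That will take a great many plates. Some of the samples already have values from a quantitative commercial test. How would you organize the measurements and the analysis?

You may need only one dilution per sample. A signal that stops rising has reached that sample's plateau, but another plasma may plateau a hundred or a thousand times higher. That height can track antibody level, and EC50 throws it away by describing each curve relative to its own top. You could spend all those plates and get a poorer ranking.

First, select a pilot panel running from weak to strong, preferably among the samples with commercial values. Prepare eight fourfold dilutions beginning at 1/25, in replicate, with empty beads in each well.

Second, draw all the curves on one graph with no normalization. This is the deciding step. Widely separated plateaus call for a score that keeps height, and they rule out fitting a shared maximum. A common plateau with horizontal shifts means that EC50 is reasonable. If only the strongest samples merge at a bead or detector ceiling, dilute those more.

Third, subtract the empty-bead signal and compute the area under each curve. For every adjacent pair of dilutions, multiply the mean net signal by the log-dilution spacing, and add the products. Cover the same range for everyone.

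Fourth, compute log(antigen-bead signal / empty-bead signal) at a dilution where the signal is close to maximal and replicates vary little. Begin with 1/100, as stronger plasma can bring extra noise and prozone suppression.

Fifth, reserve wells on all plates for a titrated positive pool. It reveals drift and provides a link to a reference standard.

Sixth, compare the area, the log ratio and EC50 with the commercial values by Spearman correlation, and examine the plots for compression among high samples. If the log ratio holds up as well as the area, run the rest of the collection at that dilution.

Keep the pilot even if time is short, since this advice rests on narrow evidence and the differing heights remain unexplained. A strong correlation supports ordering your samples, without proving that signal is proportional to concentration.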